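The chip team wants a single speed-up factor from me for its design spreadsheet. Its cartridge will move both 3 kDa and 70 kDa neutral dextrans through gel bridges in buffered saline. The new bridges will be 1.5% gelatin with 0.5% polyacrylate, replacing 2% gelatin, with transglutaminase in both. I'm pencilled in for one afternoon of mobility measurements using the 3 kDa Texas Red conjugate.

One spreadsheet cell may not be enough. I expect the heavier dextran to move at around half the lighter one's pace in the old bridges, but around 50% faster than it in the new ones. A factor measured at 3 kDa could then be about three times too low for the heavy cargo. Since labs don't all find the same thing, I need a direct check on our bridges.

Two tracers, two gels and three channels apiece make twelve channels. I'll load the dextrans at 100 µM in the cartridge saline, having checked them for residual charge. After measuring each resistance, I'll set E = IR/L near 1 V/mm, keeping the depth to 0.4 mm to limit heating and rechecking resistance if runs drag on. Equal stretches with power on and off will give me μ = (v_on − v_off)/E.

I'll order the 70 kDa conjugate today and ask for one new-to-old factor per cargo in the spreadsheet, to be merged only if they match within error.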